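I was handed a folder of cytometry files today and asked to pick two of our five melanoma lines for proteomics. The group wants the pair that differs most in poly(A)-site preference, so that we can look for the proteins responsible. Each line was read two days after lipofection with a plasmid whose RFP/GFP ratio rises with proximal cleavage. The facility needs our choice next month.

These ratios arise from RNA transcribed off free plasmid, which can make lines look alike although their chromosomal genes are processed differently. I could therefore overlook the best pair. Before choosing, I'll integrate the reporter and a control lacking the proximal site using piggyBac, with three pools each per line. After about two weeks of selection, once plasmid has cleared, I'll rank lines by median log2(RFP/GFP) minus their own control. Support for this approach is still slim, so I'll confirm my pair with endogenous isoform ratios from several genes.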